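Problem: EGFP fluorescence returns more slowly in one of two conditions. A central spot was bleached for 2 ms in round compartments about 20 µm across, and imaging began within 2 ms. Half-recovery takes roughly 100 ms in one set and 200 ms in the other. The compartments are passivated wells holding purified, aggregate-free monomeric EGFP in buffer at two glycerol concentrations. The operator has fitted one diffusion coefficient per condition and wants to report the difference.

Report the difference from the one-component fits. Such fits can mislead in nuclei, where a few percent of slow molecules may bleach deeply and lower the apparent coefficient, although labs disagree on whether free EGFP has that pool. These wells contain one purified species in a uniform liquid, with nothing to hold a fraction back. The bleach and delay are also tiny compared with recovery. Make the routine check that averaged residuals are flat, then give each coefficient with a confidence interval from independent preparations. Higher viscosity explains the slower recovery.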